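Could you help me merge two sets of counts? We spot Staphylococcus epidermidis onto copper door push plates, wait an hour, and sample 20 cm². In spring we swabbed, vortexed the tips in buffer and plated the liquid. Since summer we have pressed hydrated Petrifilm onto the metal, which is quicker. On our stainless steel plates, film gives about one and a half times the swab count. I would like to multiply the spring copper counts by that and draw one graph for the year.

Keep the two series separate, because your steel factor will not carry over. On copper, contact plating can give 100–1,000 times more colonies than swabbing. The likely, though unproven, reason is that copper-injured cells recover when pressed onto gel but die during rubbing and vortexing. Your graph could show copper apparently failing in summer just because the sampling changed.

Here is my plan.

1. Inoculate replicate copper and steel plates together. After your usual hour, swab and film separate, equal areas, using the same medium and incubation.
2. Plate all the swab liquid, since hundreds of film colonies may correspond to almost none by swab.
3. For each metal, calculate G = mean log10(contact count) − mean log10(swab count). G(copper) − G(steel) estimates the copper-specific effect.
4. Treat blank swabs as below detection and the resulting gap as a lower bound.

Any conversion needs G measured on this very product, as the gap varies enormously. Even then, show spring and summer as separate series labelled by method, and never pool them.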